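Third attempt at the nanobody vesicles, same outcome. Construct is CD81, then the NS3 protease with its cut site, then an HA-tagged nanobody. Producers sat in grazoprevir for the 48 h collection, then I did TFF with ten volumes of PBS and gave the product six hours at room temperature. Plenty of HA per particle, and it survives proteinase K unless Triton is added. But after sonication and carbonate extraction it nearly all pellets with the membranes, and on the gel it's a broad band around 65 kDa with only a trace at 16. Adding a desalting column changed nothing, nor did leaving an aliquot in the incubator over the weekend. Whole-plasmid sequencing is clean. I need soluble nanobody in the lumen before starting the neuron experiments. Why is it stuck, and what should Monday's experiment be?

The nanobody is inside but still tethered, most likely because the vesicles were made in grazoprevir, so Monday's experiment is a prep without it. The 65 kDa band fits the intact fusion. NS3 fusions packaged with inhibitor can stay uncleaved despite washing and days of warming. Grazoprevir is a lipophilic, subnanomolar inhibitor and may remain in the membrane, or the protease may simply stop working in isolated vesicles. Without drug, cleavage appears slow enough for some fusion to be sorted first, though you need to check that for your construct.

The other serious possibility is that the construct cuts poorly even without drug, since clean sequencing only shows that it matches the design. Before Monday, check the map for the NS4A cofactor segment, an intact catalytic serine and some flexible linker around the cut site.

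On Monday, transfect one culture with no drug at any stage and one with your usual dose as an uncleaved reference. Harvest cells and vesicles at 48 hours. Lyse directly in SDS buffer to prevent cleavage in the tube, and blot lysates and equal particle numbers for HA. The no-drug vesicle lane is the decisive one. Judge it by the 16 kDa signal per particle, even if total HA falls. If the no-drug lysate stays at 65 kDa, fix the cofactor or linker. If it cleaves but the vesicles carry little HA, try tenfold and hundredfold less grazoprevir, keeping either only if it beats no drug.

In parallel, you can dilute some existing vesicles 50-fold into PBS with 1% fatty acid-free BSA as a drug sink, leave them overnight at 37 °C, then reisolate and blot. A stronger 16 kDa band implicates retained drug, but expect to replace this batch.

If release stays poor, swap NS3 for a DnaB mini-intein (C1A, S155D), which needs no drug and can give more free cargo. With either linker, skip the incubation after purification. Start the neurons once the 16 kDa band is both protected from proteinase K and soluble after carbonate extraction.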